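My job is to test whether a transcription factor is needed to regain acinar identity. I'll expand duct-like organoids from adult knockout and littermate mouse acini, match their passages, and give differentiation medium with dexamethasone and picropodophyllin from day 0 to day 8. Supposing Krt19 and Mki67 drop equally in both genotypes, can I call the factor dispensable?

I'd be scoring an early milestone and making a claim about completion. Anything that clears the easy step and fails a harder one would count as a success. Fly larvae short of moulting hormone come to mind: extra cholesterol can get them through one moult, probably using residual enzyme activity, and they look rescued although they then stall.

Losing ductal and proliferation markers is my single moult. A knockout unable to switch on digestive enzymes might manage that much, and I'd wrongly dismiss the gene.

There's also something I couldn't deduce from flies. These two drugs trigger redifferentiation, but leaving them beyond day 4 blunts the late Amylase and Cpa1 rise while Krt19 and Mki67 still fall. Nobody knows why. Even my controls would be held back.

I'll give 10 µM dexamethasone and 0.2 µM picropodophyllin on days 0 and 2, then make full medium changes without them on days 4 and 6. Once I've confirmed late induction in the controls, I'll compare genotypes on day-8 Amylase and Cpa1.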